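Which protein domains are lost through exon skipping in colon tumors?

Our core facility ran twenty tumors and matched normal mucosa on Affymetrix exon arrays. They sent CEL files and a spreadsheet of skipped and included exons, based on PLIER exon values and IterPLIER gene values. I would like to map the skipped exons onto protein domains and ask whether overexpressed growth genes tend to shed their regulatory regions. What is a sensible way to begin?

Spreadsheets like yours come from subtracting each gene's log2 change from its exon's log2 change, with negative values labeled as skipping. Because IterPLIER exaggerates changes relative to PLIER, overexpressed genes acquire false skipped exons, and underexpressed genes acquire false inclusions. That alone could appear to support your hypothesis.

Begin by rebuilding the list from the CEL files, using RMA for exons and genes alike. Plot the exon minus gene change against the gene change, and check that they are essentially uncorrelated. Then map domains, confirming the important exons by RT-PCR.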